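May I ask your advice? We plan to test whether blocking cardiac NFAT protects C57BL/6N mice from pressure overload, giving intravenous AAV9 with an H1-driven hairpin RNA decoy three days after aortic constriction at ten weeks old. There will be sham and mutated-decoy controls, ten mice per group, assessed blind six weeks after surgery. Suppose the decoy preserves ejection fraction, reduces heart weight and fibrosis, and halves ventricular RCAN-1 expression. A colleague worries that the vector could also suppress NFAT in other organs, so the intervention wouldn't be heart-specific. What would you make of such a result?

I'd start by granting your colleague's premise. Intravenous AAV9 transduces mouse heart efficiently, but also reaches liver and skeletal muscle, and H1 is a broadly active polymerase III promoter. Some decoy will almost certainly be made outside the heart. The mutated decoy controls for capsid exposure and hairpin expression, but cannot tell me where the active sequence works.

What I need to weigh is whether NFAT inhibition elsewhere could produce this much protection. Lower blood pressure might help, but the main load comes from a fixed mechanical constriction, which a systemic effect would do little to relieve. Suppressing NFAT in T cells could reduce fibrosis and dysfunction, but AAV9 transduces lymphocytes poorly, and its episomes are diluted as they divide. Liver or muscle would have to send a protective signal strong enough to improve mass, fibrosis and function together. I can't exclude a contribution, but that is a much less likely explanation than direct action in well-transduced cardiomyocytes, where calcineurin–NFAT signalling is an established driver of pathological hypertrophy.

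I also wonder whether RCAN-1 could fall simply because the heart is healthier. It could in part, so it isn't independent proof of the site of action. Still, RCAN-1, particularly isoform 4, is a direct NFAT target, and halving it in the ventricle is what I would expect from a working decoy. Since treatment starts after banding, comparable gradients across the constriction would confirm that the groups began with the same load.

I would read the result as good evidence that the NFAT decoy protects against pressure-overload remodelling and dysfunction, most likely by inhibiting NFAT in the heart. Your colleague's point limits the wording, so I'd describe delivery as systemic and cardiotropic rather than heart-specific. Measuring decoy expression in heart, liver and muscle would document its distribution. You would need a cardiomyocyte-restricted construct only to claim that cardiac inhibition alone is sufficient, and I would go ahead as planned.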